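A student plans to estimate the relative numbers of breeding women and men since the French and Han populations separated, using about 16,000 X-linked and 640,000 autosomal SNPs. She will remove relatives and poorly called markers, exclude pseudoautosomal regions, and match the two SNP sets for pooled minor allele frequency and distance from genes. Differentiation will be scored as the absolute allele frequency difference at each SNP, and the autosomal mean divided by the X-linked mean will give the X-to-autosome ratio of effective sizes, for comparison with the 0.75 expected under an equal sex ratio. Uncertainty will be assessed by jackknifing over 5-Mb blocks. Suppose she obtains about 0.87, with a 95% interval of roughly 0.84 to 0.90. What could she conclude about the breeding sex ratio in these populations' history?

She could not conclude that breeding women outnumbered men. Correctly scaled, her result corresponds to an effective size ratio of about 0.76, which is consistent with equal numbers.

The difficulty is her measure of differentiation. For modest drift, the variance of the allele frequency difference is proportional to p(1 − p) multiplied by t/Ne, where p is the starting frequency and t is the number of generations. It is therefore the squared difference, or Fst, that scales approximately as 1/Ne. The mean absolute difference behaves like a standard deviation and scales as 1/√Ne.

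Her autosomal mean divided by her X-linked mean thus estimates the square root of the X-to-autosome size ratio. With equal numbers of breeding women and men, she should expect √0.75, or about 0.866, almost exactly what she obtained. Squaring her estimate gives about 0.76, with an interval of roughly 0.71 to 0.81. Taking 0.87 at face value would instead suggest, wrongly, more than two breeding women per man.

Matching allele frequencies and distance from genes makes the marker sets comparable, and the jackknife measures precision, but neither corrects the scale. She should repeat the calculation with an Fst estimator that accounts for the numbers of chromosomes sampled, convert Fst to drift, and jackknife that ratio. As they stand, the data show no departure from an equal breeding sex ratio, although the interval allows a moderate bias in either direction.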